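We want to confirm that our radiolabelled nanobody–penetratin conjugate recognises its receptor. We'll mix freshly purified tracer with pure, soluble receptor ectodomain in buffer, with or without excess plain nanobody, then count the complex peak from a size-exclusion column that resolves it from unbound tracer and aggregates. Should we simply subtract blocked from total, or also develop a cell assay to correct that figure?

Free radiolabel is the usual concern, but your column will separate it from the complex.

Reading a blocker's effect as one target's contribution is riskier, since any other blockable process in the signal gets included. On cells, plain nanobody can reduce a penetratin conjugate's binding even where receptor is nominally absent, possibly by competing for surface contacts. There you would have to measure that drop and discount it.

That complication requires a cell surface, and your tubes contain none. You are counting a resolved complex with the only protein partner supplied, so a correction from cells wouldn't apply. Go with simple subtraction. Keep tracer, receptor and incubation time equal, and report the blockable complex peak as a percentage of loaded activity.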